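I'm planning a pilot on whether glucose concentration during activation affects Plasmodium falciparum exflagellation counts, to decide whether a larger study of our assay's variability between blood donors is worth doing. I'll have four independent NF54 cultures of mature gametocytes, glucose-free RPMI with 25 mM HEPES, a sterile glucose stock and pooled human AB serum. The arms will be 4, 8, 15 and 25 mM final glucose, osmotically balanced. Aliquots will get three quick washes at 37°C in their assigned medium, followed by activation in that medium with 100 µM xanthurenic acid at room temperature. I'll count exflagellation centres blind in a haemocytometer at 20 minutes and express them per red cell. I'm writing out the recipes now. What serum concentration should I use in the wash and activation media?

A typical choice is 10% human serum, but serum brings its own glucose, so we should see whether that spoils the arms. Assuming a typical 5 mM in the pool, it contributes 0.5 mM. That would matter for a glucose-free condition, but our lowest arm is 4 mM, so we can simply count it towards the total. Serum converted from plasma collected in dextrose can contain much more, yet even an assumed 25 mM would contribute only 2.5 mM. Every target remains reachable.

Could serum make the arms differ in some other way? It supplies protein, lipids, buffering and possibly activating factors, but one pool at one concentration supplies them equally, and osmolality is already balanced. Any native xanthurenic acid should be small beside our 100 µM. Three washes should leave little glucose from the old medium, and keeping them quick and at 37°C limits premature activation. Gametocytes are normally grown in about 10% serum at that temperature, so the serum itself is no new trigger.

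Would leaving it out still be cleaner? We would gain a more defined medium, but we would also subject the cells to sudden serum withdrawal during repeated spins, with some risk of lower counts and no improvement in the glucose comparison. Nor does pooled serum hide the effect we want. It holds donor differences constant while we ask whether glucose alone matters, and individual donors belong in the larger study. Going much higher has no clear benefit and leaves less room to set the lowest arm.

So we'll use 10% pooled AB serum by volume, from a single pool, in every wash and activation medium, and I'm confident in that choice. Let's measure the pool's glucose once and subtract its contribution in the recipes. If it reads 5 mM, we add stock to supply 3.5, 7.5, 14.5 and 24.5 mM in the finished media.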